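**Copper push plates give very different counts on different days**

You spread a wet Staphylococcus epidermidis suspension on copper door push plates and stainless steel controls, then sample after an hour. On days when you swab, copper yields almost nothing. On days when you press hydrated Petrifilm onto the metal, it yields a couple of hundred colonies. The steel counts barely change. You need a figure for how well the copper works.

Most people first blame cells trapped in the swab and multiply by a recovery factor from steel. That correction is far too small. The methods nearly agree on steel, but on copper, contact plating can give 100–1,000 times more colonies. Copper-injured cells probably recover on gel but die during rubbing and vortexing.

**Fix:** Stop pooling the days. Run both methods on separate, equal areas of both metals, matching exposure time, medium and incubation. Plate all the swab liquid. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) estimates the copper-specific effect. For blank swabs, use the detection limit and call the gap a lower bound.

Report efficacy separately for each method as mean log10(steel count) − mean log10(copper count). The swab figure is closer to standard efficacy tests.

**Check:** Split one swab's liquid between film and agar to test the medium. A large G on steel suggests a collection fault. Revival is unproven and the evidence covers few products, so measure your own gap before converting counts.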